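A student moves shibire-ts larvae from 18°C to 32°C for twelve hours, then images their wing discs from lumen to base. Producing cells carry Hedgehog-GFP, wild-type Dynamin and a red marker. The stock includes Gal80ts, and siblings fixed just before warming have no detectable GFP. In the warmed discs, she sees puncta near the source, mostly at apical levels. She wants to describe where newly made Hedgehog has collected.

**1. When does signal after an endocytosis block misrepresent newly made protein?**

It can mislead when the tissue already held labelled protein. Constitutively expressed Hedgehog accumulates on basal membranes after a block, possibly through redistribution or greater total dose. That pattern is a poor predictor of where fresh protein goes, so expression must then be restarted from an empty background in a new experiment.

**2. Does that difficulty affect these discs?**

No. Gal80ts kept the construct off until warming, as the siblings confirm. The same shift started expression and the block, so the visible protein was made during those twelve hours. Her stacks also cover every depth. She can read the images directly, with no correction for an older pool.

**3. How should she proceed?**

She should threshold against uninduced discs, locate the puncta in XZ views, and confirm the block by checking that nearly all lie at phalloidin-marked cell surfaces. She can then report that new Hedgehog-GFP collects in apically biased puncta. This is a qualitative statement about a tagged protein's location and leaves its route open.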